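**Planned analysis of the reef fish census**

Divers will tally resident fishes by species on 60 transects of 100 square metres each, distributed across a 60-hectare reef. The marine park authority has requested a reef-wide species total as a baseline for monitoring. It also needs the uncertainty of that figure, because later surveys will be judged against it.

Uncertainty will be derived from the transect counts and areas. Applying Fisher's variance (about 0.69α) reef-wide would ignore the unsurveyed 99% and shrink the margin to between a third and a fifth of its proper size.

Given s species, n fishes and an acceptable logseries fit, the analyst will:

1. Solve s = α ln(1 + n/α) and set ω = 0.6α/n, in hectares.
2. Calculate S = α ln(1 + 60/ω), U = S − s, x = 0.6/(0.6 + ω) and X = 60/(60 + ω).
3. Report S ± 1.96√[U + (U/α − X + x)² × α/(s/α − x)].

The baseline will be labelled model-dependent, with schooling unaccounted for.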